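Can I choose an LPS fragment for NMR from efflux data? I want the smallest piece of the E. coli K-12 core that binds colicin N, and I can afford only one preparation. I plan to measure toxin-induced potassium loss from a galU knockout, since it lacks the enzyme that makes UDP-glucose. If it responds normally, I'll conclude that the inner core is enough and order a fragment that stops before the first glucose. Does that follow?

Reading a supply knockout as a sugar-free cell is common, but it need not behave like a knockout of the transferase. ΔgalU responds almost like wild type, while ΔwaaG and ΔwaaF stay silent in short, low-dose efflux runs. Colicin N does not bind specifically to LPS cut off before the first glucose, so you would buy the wrong fragment. Run the parent, ΔgalU and ΔwaaG together, with and without toxin, adding ΔwaaF as the preferred negative control and checking that it matches untreated cells under your conditions. Order a fragment that retains the core glucose.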